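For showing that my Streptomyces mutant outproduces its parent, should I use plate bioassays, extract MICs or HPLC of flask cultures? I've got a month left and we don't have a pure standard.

Use HPLC of flask cultures, provided the compound is made in liquid and you can identify its peak. You don't need a standard to report a fold change in peak area. Plate zones are only semi-quantitative, and twofold MIC steps can hide a real improvement.

1. In week one, identify the peak by collecting fractions and testing their activity, adding LC-MS if available. Run a dilution series of your strongest extract to check that the response is linear.
2. In week two, grow four to six independent cultures per strain from matched inocula, typically 50 mL in 250 mL baffled flasks at 30°C and 220 rpm. Sample around days three, five and seven, so that earlier production isn't mistaken for higher production.
3. Extract equal volumes identically and measure dry weight. Report peak area both per millilitre and per milligram of biomass.
4. Repeat in week three, keeping week four for analysis or mishaps.

Freeze aliquots of one pooled extract and inject one in every run to catch drift. A disc assay of the same extracts is also worth adding, to show that activity rises with the peak.

If the strain only produces on agar, run HPLC on plate extracts. If you can't assign a peak, use well diffusion with a dilution series of each extract and calculate relative potency from the shift between the curves.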